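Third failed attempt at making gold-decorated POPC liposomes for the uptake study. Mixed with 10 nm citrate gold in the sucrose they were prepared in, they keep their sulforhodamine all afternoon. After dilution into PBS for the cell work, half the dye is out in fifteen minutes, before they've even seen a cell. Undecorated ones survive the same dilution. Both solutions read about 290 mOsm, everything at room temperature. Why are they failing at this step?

Most likely, the gold and the salt in PBS cause the leak together. Citrate gold binds and bends POPC with little leakage in sucrose, but can release dye rapidly in saline. Your undecorated control and matched osmolarities argue against osmotic shock or dilution alone, but cannot rule out this joint effect. The mechanism is unsettled. Salt screens the repulsion between particles, so they may cluster and open defects, or it may stiffen the bilayer so that it leaks instead of bending around them. A less likely contributor is phosphate changing the gold surface.

To separate salt from phosphate, dilute one batch into sucrose, PBS, HEPES-buffered saline and a few sucrose/PBS mixtures, all at 290 mOsm. Follow leakage and the absorbance spectrum for twenty minutes. Leakage in both salines points to salt, and the 520 nm peak broadening or shifting to longer wavelengths shows that clustering accompanies it. If only PBS does it, change the buffer. Normalise each sample to its own detergent value, since gold can quench the dye.

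The fix I'd try first is stabilising the gold before it meets salt. Decorate in sucrose, add 2 to 5 kDa PEG-thiol at roughly 2,000 to 3,000 molecules per particle, and leave it for a couple of hours. Also try a three- to fivefold lower gold loading, which gives fewer neighbours to cluster with. PEG can detach the gold, so float the liposomes through an iso-osmotic density gradient and confirm that the gold travels with the lipid. This also removes free particles that would confuse your uptake results. Use a dye-free batch for that check, as sulforhodamine masks the gold's colour.

If a protein coat is acceptable, a quicker option is adding about 1 mg/mL BSA before the PBS, with an undecorated control because albumin can itself cause leakage. If neither works, tether already PEGylated gold through a functionalised lipid at about 1 mol%. Adding PBS slowly is unlikely to help, because the final salt concentration is the same.

Preventing clustering may not stop the leak. Before booking more cells, test retention in the actual medium at 37 °C for the full incubation, since escaped dye would no longer report where the liposomes go.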